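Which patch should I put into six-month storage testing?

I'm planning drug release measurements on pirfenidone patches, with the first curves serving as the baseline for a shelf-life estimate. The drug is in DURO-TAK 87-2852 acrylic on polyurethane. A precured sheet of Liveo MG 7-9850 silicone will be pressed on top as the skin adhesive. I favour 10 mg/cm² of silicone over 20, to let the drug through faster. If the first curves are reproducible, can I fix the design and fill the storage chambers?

Release curves come from patches lying undisturbed while drug diffuses into a sampled fluid. Nothing pulls on the layers, so a patch can give reproducible curves and still come apart in use. Yours has that weakness: precured MG 7-9850 pressed onto pirfenidone-loaded 87-2852 remains behind on peeling. You would spend six months on a design you then had to replace.

Form the silicone on the acrylic itself, and choose the heavier coat. In these patches, doubling from 10 to 20 mg/cm² hardly affects release, while 10 or less still detaches with the following process.

1. Cast the drug layer evenly on polyurethane supported by paper. Dry it in a solvent-safe oven at 80 °C for 1 hour, targeting residual solvent below 1%, and let it cool.
2. Blend the two silicone components 1:1, remove the bubbles, and knife-coat the drug layer within 30 minutes.
3. Lay down 15–20 mg/cm². The coat weight is the mass of a coated disc minus that of an uncoated one, divided by the disc area.
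4. Cure at 80 °C for 20 minutes. Pirfenidone keeps its activity through both oven steps.
5. Roll on a low-density polyethylene release liner and cut.

Before making the storage lot, use one acrylic sheet to prepare pressed and liquid-coated strips at roughly 10 and 20 mg/cm². Press each onto a glove, peel, and inspect for residue. If the pressed and thin strips fail, take the thick liquid coat. Should your pressed strips hold, confirm that on excised skin before keeping them.

If even the thick liquid coat smears, cure an equally thick layer of that mix on inert film. A poor cure there means you should correct mixing or heating. A good cure points toward the acrylic, and longer drying is the first thing to try, though it isn't a proven remedy.

Once strips lift cleanly, record your baseline on that construction and load the chambers.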